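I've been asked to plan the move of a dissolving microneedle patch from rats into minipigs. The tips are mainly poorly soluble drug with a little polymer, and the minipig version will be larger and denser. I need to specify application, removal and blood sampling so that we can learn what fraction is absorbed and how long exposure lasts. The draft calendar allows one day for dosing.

First, I'll change the calendar to allow 48 hours of covered wear. With islatravir patches of this type, tips can take two days or more to dissolve in living minipigs, and next-day removal gets less than 1% into the circulation. Two days raises that to roughly 5–60%, depending on the animal. I can't settle the question on excised piglet skin, because the same patch delivers there within a day.

Those figures belong to one formulation, so I need a live pilot of ours. I'll apply the final patch and dressing to matched sites, taking half off at 48 hours and the rest at 96. Then I'll examine the tips and assay patches, dressings and wipes against unworn controls.

Less residue at 96 hours means I extend wear. Little at either time means I keep 48. If most remains at both, I'll try longer wear, better insertion or a new formulation.

Residue tells me only about release. I'll estimate absorption from plasma against intravenous data, and lock the schedule when it gives lasting exposure.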